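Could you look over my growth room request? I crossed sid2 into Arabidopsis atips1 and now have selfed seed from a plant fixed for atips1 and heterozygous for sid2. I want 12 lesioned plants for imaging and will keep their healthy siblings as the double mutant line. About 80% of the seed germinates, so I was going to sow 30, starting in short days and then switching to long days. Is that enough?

Sow about 105. Your 30 seeds would probably give only six lesioned plants, because a single sid2 allele prevents lesions in atips1 even though the mutation is recessive for other traits. Here is how I would proceed.

First, find out how your heterozygotes behave. Check whether the parent stayed clean under inducing conditions. If it was never induced, identify a few heterozygous offspring by PCR and induce those. The evidence for dominance comes from one allele combination, and it may not hold with other alleles or stronger induction.

Second, set the expected yield. If a, b and c are the lesion frequencies for plants with no, one and two sid2 alleles, the overall fraction is p = a/4 + b/2 + c/4. With both carrier classes clean, p is 0.25. Use that figure if the request is due before you can check.

Third, allow for chance. For roughly 97.5% confidence, Np − 2√(Np(1−p)) must reach 12. With 84 plants, you expect 21 with lesions and the lower bound is about 13. Dividing 84 by your germination rate of 0.8 gives 105 seeds.

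Fourth, reserve room for atips1 single mutants. Give them the same light and day length and switch them at the same age, because late induction reduces lesions. Compare your family's counts with both 3:1 and 1:3. If the controls respond reliably, consider suppression in heterozygotes before blaming the growth room for all the healthy plants.

Finally, genotype both groups. The plants you image should have two working SID2 copies. Among their healthy siblings, expect two heterozygotes for every double homozygote, so pooling their seed would give you a line in which lesions reappear. Harvest confirmed sid2/sid2 plants individually to found your stock.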